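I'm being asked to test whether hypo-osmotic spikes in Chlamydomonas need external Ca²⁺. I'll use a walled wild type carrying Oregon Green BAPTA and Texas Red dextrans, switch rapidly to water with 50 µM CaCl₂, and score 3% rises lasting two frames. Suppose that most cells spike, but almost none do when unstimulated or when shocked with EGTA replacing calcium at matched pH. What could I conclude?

I'd be drawing a conclusion from silence, which is risky whenever the chosen cells might be unable to respond anyway. Wall-deficient Chlamydomonas pose that problem. They can spike in salt yet stay flat on dilution, possibly because the wall helps them sense it.

That explanation needs a wall defect, and my strain has its wall. Near-water is an adequate shock for these cells, and a 3% cutoff catches their roughly 6% spikes. The calcium-containing run would show the same strain responding as it should.

I can take the ordinary reading, then. The spikes would depend on external Ca²⁺, although internal stores might still contribute. I'll run the experiment as written and report the responding fraction for each condition.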